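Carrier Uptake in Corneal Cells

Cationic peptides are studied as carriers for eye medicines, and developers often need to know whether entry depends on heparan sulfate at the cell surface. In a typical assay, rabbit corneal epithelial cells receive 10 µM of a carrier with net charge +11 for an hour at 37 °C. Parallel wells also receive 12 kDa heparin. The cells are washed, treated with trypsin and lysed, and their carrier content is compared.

It is tempting to treat heparin purely as a decoy. However, when peptide outnumbers the available sites, long chains may collect it into large particles and increase uptake severalfold, apparently through endocytosis. Similar ratios can inhibit in other systems, for reasons that remain unclear. A dose series is therefore essential.

To place the doses, divide heparin's concentration in µg/mL by its mass in kDa to obtain µM chains. Let R be the molar ratio of peptide to chains and n the number of peptides one chain binds. Measure n by calorimetry or estimate it from charge, here 55/11 = 5. R equals n at 24 µg/mL, and a competition control requires R of n/3 or less, or at least 72 µg/mL. A suitable series is 0, 4, 12, 24, 75 and 150 µg/mL.

Attribute a rise to aggregate endocytosis if light scattering detects particles, the same dose inhibits at 4 °C relative to a cold control, and a short heparin fragment gives no rise. Such a rise neither demonstrates cytosolic delivery nor excludes heparan sulfate dependence, which heparinase treatment tests directly.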